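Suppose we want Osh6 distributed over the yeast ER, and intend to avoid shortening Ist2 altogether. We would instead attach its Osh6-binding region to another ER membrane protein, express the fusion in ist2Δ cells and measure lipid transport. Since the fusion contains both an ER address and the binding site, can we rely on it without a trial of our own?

No, because that graft is untested. A transport reading reports relocation only if the carrier is intact, reaches the ER and binds Osh6. Having the right parts doesn't ensure this: BFP-tagged Ist2 without its plasma-membrane-binding end keeps both, yet mislocalizes and looks aggregated, although reports from different labs conflict. Position matters too, since the binding region recruits poorly next to the transmembrane domain in a long Ist2 tail. So build several graft positions, image them beside full-length Ist2 with an ER marker, and use an intact fusion that draws Osh6 evenly over the ER.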